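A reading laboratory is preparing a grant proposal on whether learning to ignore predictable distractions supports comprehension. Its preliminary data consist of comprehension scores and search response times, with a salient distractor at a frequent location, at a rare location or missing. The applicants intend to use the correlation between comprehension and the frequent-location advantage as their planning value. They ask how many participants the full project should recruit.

The planning value rests on an advantage that can grow for two reasons. In a simple model, a person has baseline time B, suffers capture cost C, and learns to cancel a fraction L of it. Then

absent = B,
rare = B + C,
frequent = B + C(1 − L).

Subtraction gives S = rare − frequent = LC. Even with identical learning in everyone, S therefore inherits any relation between capture and comprehension Y.

The first two equations supply C = rare − absent. Estimate it from rare trials unused in S, keeping their errors independent. Removing C's linear contribution from standardised S and Y leaves covariance rSY − rSC × rCY. Dividing by √[(1 − rSC²)(1 − rCY²)] yields the partial correlation p, although noise in C leaves some confounding.

Measurement error also caps expected correlations at √(reliability of S × reliability of Y), and a few extreme people can inflate estimated reliability. Recalculate split-half reliability and p without odd–even outliers, defined by squared minimum covariance determinant distances exceeding 13.8.

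If both hold up, recruit about 3 + (2.8/atanh p)² people for 80% power at two-sided .05, choosing p conservatively. Otherwise, improve the measurement first.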